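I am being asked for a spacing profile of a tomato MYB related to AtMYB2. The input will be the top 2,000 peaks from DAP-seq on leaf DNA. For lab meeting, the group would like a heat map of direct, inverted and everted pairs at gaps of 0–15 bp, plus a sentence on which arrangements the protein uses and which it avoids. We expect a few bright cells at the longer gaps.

A quick heat map could label the protein's favorite arrangement as one it avoids. Counting consensus pairs assumes that both copies read the monomer's bases, yet in AtMYB2's everted sites at 0–1 bp, one half prefers different ones. That is established in vitro. Most related MYBs lack those particular sites, so I have to check mine without presuming either answer.

I'll fill the wide cells from counts. For the tight cells I'll request high-throughput SELEX on full-length protein and learn whole-site matrices with neither half constrained.

Meanwhile, the peaks offer something worth trying. I'll reserve half, align and orient the monomer matches in the rest, and look for non-consensus words where a tight partner would sit, compared with matches outside peaks. A recurring word would give me a provisional matrix to scan against the reserved peaks and their shuffles at p = 0.00001.

With either kind of matrix, changing the odd half's informative bases should cut hits severalfold; otherwise the normal half may explain the enrichment. A gel-shift titration with intact, mutated-half and single-site probes would confirm a dimer.

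For lab meeting, unenriched tight cells go in gray, marked "unresolved."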